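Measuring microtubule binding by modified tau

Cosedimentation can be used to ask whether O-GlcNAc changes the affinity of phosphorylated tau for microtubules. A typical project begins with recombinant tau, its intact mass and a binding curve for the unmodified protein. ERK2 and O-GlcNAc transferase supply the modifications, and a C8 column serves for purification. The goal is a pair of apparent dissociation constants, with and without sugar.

Sparse glycosylation can conceal an affinity change, so secure high occupancy first. Glycosylate unphosphorylated tau, collect narrow C8 fractions and rank them by added mass divided by 203 Da. Recycle the low-ranking material through both steps, then desalt and phosphorylate the best pools.

Beginning with the kinase offers around 40% more glycosylation, but eliminates detectable C8 enrichment. Ending with it leaves total phosphate nearly unchanged. Verify this against the sugar-free sample, check phosphorylation near the sugar, and report occupancy beside each constant, since enriched tau remains a mixture.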